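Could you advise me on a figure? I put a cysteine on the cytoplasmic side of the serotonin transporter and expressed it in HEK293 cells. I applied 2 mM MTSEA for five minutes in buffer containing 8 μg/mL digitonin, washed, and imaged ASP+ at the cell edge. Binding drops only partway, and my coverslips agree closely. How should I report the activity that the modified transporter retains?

First find out whether the remaining signal comes from modified transporters at all. Inhibition equals the fraction modified times the effect of modification, and your coverslips could all be equally undermodified. MTSEA is called permeant, but 2 mM outside does not guarantee enough inside.

1. Try 0, 8, 15, 25 and 40 μg/mL digitonin, each with 1 μM to 5 mM MTSEA for five minutes.

2. Wash and image with 10 μM ASP+. Count only membrane fluorescence, subtract the signal with 10 μM fluoxetine, and normalize to MTSEA-free cells at the matching detergent dose.

3. Take the lowest dose beyond which inhibition stops growing, extending the series if necessary. Confirm that this dose alone nearly eliminates APP+ accumulation while leaving clear membrane binding.

4. Test your parent construct there to confirm that its reaction is much slower.

If inhibition deepens with digitonin, your original residual signal included unmodified protein. An apparent loss of about half can become complete this way. Consider reporting retained activity only if inhibition levels off with both detergent and MTSEA.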